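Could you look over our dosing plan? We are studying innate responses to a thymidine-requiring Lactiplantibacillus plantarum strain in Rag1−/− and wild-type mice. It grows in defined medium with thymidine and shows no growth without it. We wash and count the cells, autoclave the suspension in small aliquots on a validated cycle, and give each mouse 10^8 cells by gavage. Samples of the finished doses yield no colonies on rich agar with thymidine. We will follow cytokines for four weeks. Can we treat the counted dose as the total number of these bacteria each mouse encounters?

Yes, you can use the counted dose and proceed as planned.

The time to worry is when an auxotroph goes into an animal alive. A strain that fails to grow in unsupplemented medium may still divide on traces of nutrient in the host, without reverting, and an immunodeficient mouse may be unable to contain it. In that case, you would measure the lowest concentration that supports growth and compare it with that of a strain those mice tolerate.

Your cells are autoclaved before dosing. Dead bacteria cannot divide however much thymidine the gut supplies, and your blank supplemented plates support the conclusion that the treatment worked. Measuring growth across thymidine concentrations would therefore change nothing about your design.

Keep counting the cells before autoclaving, mix each aliquot well, and report the dose as killed-cell equivalents. Continue checking each batch for viability. Include vehicle controls for both genotypes and carry out your normal welfare checks, since dead bacteria can still stimulate inflammation. You can then compare the cytokine curves as responses to the same fixed dose.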